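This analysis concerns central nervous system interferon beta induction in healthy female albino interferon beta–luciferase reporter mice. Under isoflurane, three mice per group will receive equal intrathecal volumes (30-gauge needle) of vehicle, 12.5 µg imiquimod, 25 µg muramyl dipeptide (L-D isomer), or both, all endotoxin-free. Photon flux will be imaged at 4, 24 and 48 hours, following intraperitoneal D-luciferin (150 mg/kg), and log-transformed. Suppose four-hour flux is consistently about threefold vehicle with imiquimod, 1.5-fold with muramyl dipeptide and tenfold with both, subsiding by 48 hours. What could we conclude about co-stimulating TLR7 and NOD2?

The starting point is what the two agonists would give without interacting. If their increments over vehicle simply added, the combination would reach about 3.5-fold. If their effects multiplied, which is the natural null for log-transformed flux, it would reach 4.5-fold. Tenfold exceeds even the stricter expectation by a factor of about 2.2.

One concern is that the combination contains more material and might induce the reporter through irritation. However, 25 µg of muramyl dipeptide is only about 50 nmol of a small, soluble molecule. In an assumed 10 µL injection, that is roughly 5 mM, a minor osmotic addition to fluid of about 300 mOsm/L. Needle injury and volume are matched, endotoxin is excluded, and the same dose alone gives only 1.5-fold, including any irritation it causes. An irritant would have to be nearly inert alone yet triple the imiquimod signal. Since the L-D isomer is the active NOD2 ligand, receptor cooperation is much likelier.

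Inflammation could also increase luciferin entry into the central nervous system, raising flux without extra transcription. To erase the interaction, delivery would have to roughly double specifically with the combination, beyond the effects of each agent. Luciferin already reaches this tissue, and although some contribution is possible, such a selective change by four hours is a less likely explanation than induction of a known TLR7 target.

The supported conclusion is that intrathecal co-stimulation with TLR7 and NOD2 agonists synergistically and transiently induces the interferon beta reporter at these doses, giving about twice the multiplicative expectation at four hours and subsiding by 48 hours. The corresponding test is the interaction term on log flux. Imaging does not identify the responding cells, which may include meningeal or recruited myeloid cells, or measure secreted protein. Formal proof of receptor dependence would require receptor-deficient mice, but the synergy stands without them.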